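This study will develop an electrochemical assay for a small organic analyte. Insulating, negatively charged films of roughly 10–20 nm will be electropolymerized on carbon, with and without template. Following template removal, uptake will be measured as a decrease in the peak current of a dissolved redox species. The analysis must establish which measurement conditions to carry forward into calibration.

We will select a probe that the film still impedes after extraction, starting with ferricyanide. Initial blocking will not count, because extraction can open the film enough for ferrocenedimethanol or hexaammineruthenium to react regardless of binding. Peaks will be recorded bare, coated, extracted (I₀) and rebound (I). We will require a measurable I₀ clearly below the bare peak, then select by S = (I₀ − I)/I₀ and its excess over template-free controls. Support for ferricyanide is limited, so persistent complete blocking, or a change in film charge or thickness, will trigger a new four-stage comparison.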